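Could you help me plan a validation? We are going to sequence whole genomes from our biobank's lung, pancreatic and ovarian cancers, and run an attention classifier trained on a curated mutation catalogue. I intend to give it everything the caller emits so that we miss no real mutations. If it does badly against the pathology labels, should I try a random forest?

Predict from fully filtered calls, and if the raw calls perform badly, look for one dominant artefact before blaming noise in general. Random forests also degrade on unfiltered input.

Hold the model and tumours fixed, and measure accuracy on raw and filtered calls. Then compare substitution frequencies, by context, with the training catalogue. Take the most inflated class, remove only its failed calls from the raw files, and measure accuracy again. Divide the gain by the filtered-minus-raw gap.

That fraction can reach about four-fifths, as it does for false thymine-to-guanine calls in guanine repeats with one attention network and pipeline. A recurring error might push predictions in one direction, or might simply supply most of the false calls. Neither explanation has been tested, and your comparison will only show whether a class dominates.

If one does, make sure your pipeline always excludes it. Otherwise try further classes, then settle on broad filtering. Should filtered accuracy disappoint, examine surviving artefacts, mutation burden and cohort differences. Run the final validation with all filters, since they can add roughly five points beyond the single removal.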